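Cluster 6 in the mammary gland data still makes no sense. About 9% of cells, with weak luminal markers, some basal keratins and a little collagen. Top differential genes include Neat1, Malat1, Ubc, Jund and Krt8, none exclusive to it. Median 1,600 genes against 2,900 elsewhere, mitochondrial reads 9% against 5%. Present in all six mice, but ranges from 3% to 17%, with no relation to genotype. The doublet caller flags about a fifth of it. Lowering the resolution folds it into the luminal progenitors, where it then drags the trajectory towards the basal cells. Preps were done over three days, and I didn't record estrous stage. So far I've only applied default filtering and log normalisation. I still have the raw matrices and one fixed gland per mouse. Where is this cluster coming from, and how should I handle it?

My best bet is stressed or damaged epithelial cells from dissociation. Jund and Ubc suggest stress, while Neat1, Malat1, fewer genes and more mitochondrial reads suggest lost cytoplasm. Ambient RNA shows more in such cells, explaining the collagen and basal keratins. Doublets probably contribute a minority, and a real intermediate is unlikely without markers of its own.

First plot each mouse's cluster fraction against prep day, digestion time and processing order. Then score dissociation genes (Fos, Jun, Egr1, Atf3, Hspa1a) and, if you have the alignments, intronic read fraction. High values support stress and damage respectively. Stray immune transcripts alongside the collagen point to ambient RNA.

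Run SoupX or CellBender on each raw matrix, remove doublets per library, and filter at about three median absolute deviations within each sample and broad lineage. Recluster, and if the group persists without specific markers, exclude it and report the trajectory with and without it. Don't merge it into the progenitors, since mixed profiles create false bridges.

Estrous stage is a weaker explanation, but H&E on the fixed glands can give a rough indication. If a convincing population survives cleanup, stain for Krt8 and Krt14, comparing the 3% and 17% mice by confocal. Double positive cells that track those frequencies would justify another look. Next time, take vaginal smears and shorten the warm digestion.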